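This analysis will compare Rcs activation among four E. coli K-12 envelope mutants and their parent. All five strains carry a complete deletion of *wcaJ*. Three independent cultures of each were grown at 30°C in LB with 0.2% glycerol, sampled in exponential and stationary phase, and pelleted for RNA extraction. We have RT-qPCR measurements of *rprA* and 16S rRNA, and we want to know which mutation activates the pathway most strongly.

Harvesting can bias such comparisons when strains make colanic acid. Cells that keep the polymer anchored may look barely mucoid, yet resist pelleting and be poured away. These strains lack *wcaJ* and cannot make colanic acid, so we will treat the pellets as representative and run the standard analysis.

For each culture, we will subtract the 16S Ct from the *rprA* Ct, then subtract the parent's mean difference to obtain ΔΔCt. We will rank the mutants by 2^(−ΔΔCt) within each growth phase and report the variation among replicate cultures.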